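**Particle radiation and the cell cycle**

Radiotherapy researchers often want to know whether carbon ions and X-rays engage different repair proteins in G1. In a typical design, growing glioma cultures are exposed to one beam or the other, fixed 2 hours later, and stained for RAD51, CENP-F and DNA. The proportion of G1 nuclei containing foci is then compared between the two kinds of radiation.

A fixed nucleus reveals its phase at fixation, which may differ from its phase at exposure. Cells struck in G2 or mitosis can yield two damaged G1 daughters, and brief EdU labeling cannot identify them. For each beam, therefore, treat sham and irradiated cultures with vehicle or enough nocodazole to stop division, from 1 hour before exposure until fixation. Exclude S phase, mitotic and 4N cells, and subtract the matching shams. Signal that remains under the block supports G1 recruitment. Signal that is lost probably arrived through division, provided the drug spares S/G2 foci.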